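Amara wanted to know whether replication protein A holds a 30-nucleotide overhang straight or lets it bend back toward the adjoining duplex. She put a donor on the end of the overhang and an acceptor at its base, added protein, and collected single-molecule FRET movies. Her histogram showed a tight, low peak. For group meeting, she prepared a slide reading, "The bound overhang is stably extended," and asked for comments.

Labeling the two ends of an overhang is the usual design, but it monitors only one distance. A tip that lands farther along the duplex, or on its far face, can leave that signal low. Amara's slide should currently say that no close tip-to-junction approach was detected at her time resolution.

To go further, she should keep her donor and compare acceptors at the junction and roughly four and eight base pairs inward, under matched conditions. A shift of four or five base pairs nearly reverses the face carrying the dye, and a 2 nm difference in separation can turn an efficiency of 0.4 into 0.9.

Each construct needs bare and bound baselines. She should read hundreds of traces at 100 ms per frame or faster, count the dynamic fraction, and compare the ranges reached. Spikes should survive washout and be independent of protein concentration, with binding that resists competitor DNA.

The support for this comes from POT1 complexes in vitro. Her overhang may really be extended, and the additional placements will test that.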